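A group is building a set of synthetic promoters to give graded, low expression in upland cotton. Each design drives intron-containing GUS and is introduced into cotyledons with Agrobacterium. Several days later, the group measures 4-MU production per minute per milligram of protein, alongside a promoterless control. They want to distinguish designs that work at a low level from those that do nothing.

A reading can be modeled as M = B + D × P × W, where B is background, D is delivery, P is normal promoter strength, and W is the promoter's response to infection.

Subtracting a promoterless control in the same strain removes B but leaves its noise. A small P therefore disappears unless D is large, and subtraction alone cannot rescue it.

Strain strongly affects that multiplier. Expect relative signals near 10 for LBA4404, 2.5 for EHA105 and 1 for GV3101. Weak designs should therefore all start in LBA4404. These values are tentative, so check them with one design in at least three seedlings per strain.

Dividing the net activities of two identically inoculated designs cancels D, but W remains if they respond differently to infection. Both LBA4404 and Silwet L-77 heighten wound-responsive transcription. Monitor this as 2^(−ΔΔCt) for GhWRKY40 against GhUBQ7, comparing inoculated with untreated seedlings. For designs containing W-boxes, repeat the comparison using EHA105 with 0.01% Tween 20, sacrificing some signal to bring W nearer one.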